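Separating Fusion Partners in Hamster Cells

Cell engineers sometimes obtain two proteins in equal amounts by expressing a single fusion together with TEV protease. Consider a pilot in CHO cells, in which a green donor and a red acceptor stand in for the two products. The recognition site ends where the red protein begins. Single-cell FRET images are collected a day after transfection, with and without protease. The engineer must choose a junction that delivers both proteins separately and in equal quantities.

A junction's performance depends heavily on what follows it. Next to a folded domain, even a canonical site can remain largely intact after a night with the protease, probably because access is poor. Specificity tables obtained in vitro do not capture this. They permit methionine at P1′, the first position beyond the cleaved bond, which makes it an attractive way to stabilize the downstream product. At an already slow junction, however, that substitution can all but eliminate cleavage.

Begin by quantifying separation. Obtain the FRET efficiency of each cell after removing bleed-through and direct acceptor excitation. Divide the efficiency with protease by the efficiency without it. This quotient, R, approximates the intact fraction, and 1 − R approximates the cleaved fraction.

Next, vary the amount of protease plasmid. A continuing decline in R, with broad variation among cells, indicates an unfinished reaction. Under first-order kinetics, a site cut at f times the original rate leaves R^f. For methionine, one tenth is a very rough planning value for f.

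Then make the decisive change. Retain glycine at P1′ and separate the site from the red protein with a charged spacer about ten residues long. A FLAG epitope is a convenient basis. Such a spacer can turn a poor substrate into one that is almost fully cut and whose released product persists. Rank candidate junctions at a shared dose below saturation, because excess enzyme makes unequal designs look alike.

Finally, measure the calibrated donor-to-acceptor ratio. A value of two suggests that about half the acceptor has been lost, and a proteasome inhibitor can test the still tentative explanation of proteasomal degradation. A satisfactory junction gives a ratio near one and consistently near-zero R with modest protease.

This guidance derives from limited work in HeLa cells, and the contributions of spacer charge and length are unresolved. Verify cleavage again when the real products replace the fluorescent proteins.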